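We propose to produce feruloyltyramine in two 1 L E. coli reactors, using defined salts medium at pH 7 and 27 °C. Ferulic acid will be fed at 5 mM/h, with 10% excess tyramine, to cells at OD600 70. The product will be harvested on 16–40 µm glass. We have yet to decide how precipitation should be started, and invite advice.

Co-precipitation of the substrates is the usual concern, but both stay dissolved in this medium at pH 7.

The open decision matters because the way a solid begins can govern how it filters. Convention favours adding seeds to obtain larger particles. However, plentiful seeds can also divide the growth so widely that every particle stays small.

That may be what happens in this culture, though sizes are unmeasured and the evidence is sparse. Pure or crude feruloyltyramine, added at feed start at about 5% of final product, suppresses supersaturation but makes the broth liable to clog. Following convention would endanger the harvest without gaining titer or preventing the passing drop in respiration.

The proposal should state that nothing will be added to start precipitation. Let dissolved product overshoot to 1.4–2 mM and fall by itself to about 0.2 mM. Allow up to five hours for respiration to return, and specify vacuum filtration of fresh broth, never broth refrigerated beyond two days.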